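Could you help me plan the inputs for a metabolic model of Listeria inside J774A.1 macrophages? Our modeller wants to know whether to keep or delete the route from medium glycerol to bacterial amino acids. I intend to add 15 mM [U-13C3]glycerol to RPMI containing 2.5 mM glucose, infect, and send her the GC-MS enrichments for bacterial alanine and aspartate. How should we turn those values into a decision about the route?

The natural move is to delete the route if enrichment sits at background. With your medium, that would remove a route that works. Infected J774A.1 cells given labelled glycerol with 2.5 mM glucose show no label in host or bacterial amino acids, yet Listeria does use supplied glycerol when glucose is absent. So change the labelling before you fit anything.

Grow the macrophages with glucose for three days. Immediately before infecting, move them into glucose-free RPMI with 20 mM [U-13C3]glycerol, and allow no glucose back until you harvest at six hours. Track macrophage viability, since going without glucose harms them and even this interval is not established as safe. Measure host and bacterial protein separately. Expect about 10% 13C excess in bacterial alanine, well above the host value.

Tell your modeller that these numbers describe glucose-deprived cells, which may lean more heavily on glycerol, so she should not carry them over to glucose-fed infections. If the bacteria label and the hosts stay viable, keep the route and fit it under the glucose-free condition.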